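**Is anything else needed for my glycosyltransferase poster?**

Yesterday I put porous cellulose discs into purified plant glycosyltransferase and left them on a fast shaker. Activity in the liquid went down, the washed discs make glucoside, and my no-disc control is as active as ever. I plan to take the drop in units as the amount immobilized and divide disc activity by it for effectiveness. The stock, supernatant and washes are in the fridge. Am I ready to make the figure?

**Best answer**

You still need a protein balance. Even with a perfect control, shaking with discs can inactivate unbound enzyme, so your yield could be roughly doubled and your effectiveness halved. That estimate is thinly supported, so compare both calculations yourself.

Measure total protein offered (P₀) and recovered in supernatant plus washes (P₁), using disc-shaken buffer as your blank and checking for precipitate. Plot (P₀ − P₁)/P₀ as yield. For effectiveness, divide total disc activity by the product of P₀ − P₁ and your stock's original specific activity. Call the activity-based yield apparent.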